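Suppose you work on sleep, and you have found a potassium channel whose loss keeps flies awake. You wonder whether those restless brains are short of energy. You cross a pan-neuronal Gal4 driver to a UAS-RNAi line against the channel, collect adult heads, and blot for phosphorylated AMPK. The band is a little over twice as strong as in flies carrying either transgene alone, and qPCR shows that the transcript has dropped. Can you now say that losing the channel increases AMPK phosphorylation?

Not yet, because you changed two things. Your flies have less channel, and they are also the only flies on the blot whose neurons are making a hairpin. That alone can lift head phospho-AMPK roughly two- to threefold, even when the hairpin matches no fly gene. Neither single-transgene control can reveal this, and qPCR tells you only that the transcript fell. Would a second hairpin help? It addresses off-target sequence matches, but it can bring the same general rise with it.

So here is the cross that matters most. Put your driver together with a hairpin against GFP or luciferase, matching background, vector, hairpin type and insertion site as closely as you can. An empty landing site won't do, since it makes no hairpin.

Next, drive two or three hairpins against genes with no expected AMPK connection, to see how much lines vary. Keep your original controls. Raise everything together, run it on the same gels, and probe for phospho-AMPK, total AMPK and a loading control.

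Now take two ratios of the normalized signals. Non-targeting over driver-only gives the artifact. Knockdown over non-targeting gives the channel's effect, and that is the contrast you test and report with a confidence interval.

If your knockdown sits among the control hairpins, you have no support for a specific role, though you haven't ruled one out. If it stands clearly above them, confirm it with a mutant, tissue-specific CRISPR, or an RNAi-resistant rescue with the hairpin still expressed and UAS copy number matched.

I should add that the evidence for this artifact is narrow, resting on adult male heads, one driver and normalization to tubulin. Activation of the RNAi machinery is only a proposed explanation. Let your own control lanes set the bar.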